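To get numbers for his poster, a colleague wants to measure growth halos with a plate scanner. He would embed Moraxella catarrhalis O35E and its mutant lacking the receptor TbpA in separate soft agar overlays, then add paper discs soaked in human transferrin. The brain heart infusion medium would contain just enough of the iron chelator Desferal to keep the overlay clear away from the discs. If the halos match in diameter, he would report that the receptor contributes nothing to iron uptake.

My review is that matching halos would not justify that report. When O35E is spread on brain heart infusion agar with 20 µg/ml Desferal, no lawn forms, but the TbpA mutant grows like wild type on transferrin spots. Raising Desferal to 30–50 µg/ml eliminates its visible growth and spares wild type. If receptor-independent feeding also occurs around discs, the scanner would faithfully measure halos that say little about TbpA.

Those concentrations come from surface spots and cannot be assumed to carry over to overlays. He should run both strains in his own format at 10, 20, 30, 40 and 50 µg/ml, holding the protein dose constant and including buffer discs. A mutant halo or cloudy background means that he needs more chelator, while loss of the wild-type halo means that he needs less. If the strains never separate, he should try less protein or another preparation and leave receptor dependence unclaimed.

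He should collect the poster measurements where wild type forms a strong halo and both the mutant and the buffer discs give none.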